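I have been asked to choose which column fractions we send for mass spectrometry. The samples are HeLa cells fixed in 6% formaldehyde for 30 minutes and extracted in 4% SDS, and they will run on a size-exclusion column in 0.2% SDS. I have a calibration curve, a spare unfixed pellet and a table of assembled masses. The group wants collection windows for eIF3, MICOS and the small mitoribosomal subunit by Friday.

Normally I would read each assembled mass off the curve, but that assumes the subunits stay together. In SDS they do so only if they are covalently joined, and even heavy fixation can leave complexes in or facing the mitochondrial matrix with too few links.

So I expect the small mitoribosomal proteins late, at tens of kilodaltons each. A megadalton window would miss them. I expect eIF3 and MICOS early, although survival of MICOS in the inner membrane cannot vouch for the matrix.

I need evidence for each compartment before discarding anything. I will immunoblot pilot fractions for subunits of all three targets, reversing crosslinks at 95 °C only after separation. Once I have confirmed that the curve was made in SDS, I will divide apparent mass by monomer mass. Values near one across a complex suggest that it came apart.

The matrix pattern rests on little evidence, so I will also separate the spare pellet natively. If the small subunit is whole only there, I will treat it as probably undercrosslinked and use its native profile.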